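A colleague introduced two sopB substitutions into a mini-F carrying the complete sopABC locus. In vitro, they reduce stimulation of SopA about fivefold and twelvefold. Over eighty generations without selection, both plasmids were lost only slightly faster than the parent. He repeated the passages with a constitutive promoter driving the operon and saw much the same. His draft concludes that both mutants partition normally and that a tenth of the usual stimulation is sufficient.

The conclusion is premature, because both versions leave the genes beside sopC. That position can mask substantial defects, and changing the promoter does not remove the problem.

He should express each complete operon from a compatible low-copy plasmid and follow a sopC plasmid lacking sopAB and any killing system. A reasonable starting point is pSC101 with a lac promoter, in a host without Lac repressor, grown in minimal glycerol medium. Wild type must stabilize fully, while empty vector sets the ceiling.

Selecting only for the supply plasmid, he should sample early and compute L = 1 − (Fₙ/F₀)^(1/n) from the plasmid-bearing fractions over n generations. Slight increases over wild type may become hundreds-fold, although that expectation rests on few alleles. Before blaming stimulation, he must check protein levels, copy number, DNA binding, SopA binding and self-association.

The revision should present his existing data as tolerance in the original arrangement and the new data as a sensitized ranking. The claim about a tenth should go, since neither assay establishes a threshold inside cells.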